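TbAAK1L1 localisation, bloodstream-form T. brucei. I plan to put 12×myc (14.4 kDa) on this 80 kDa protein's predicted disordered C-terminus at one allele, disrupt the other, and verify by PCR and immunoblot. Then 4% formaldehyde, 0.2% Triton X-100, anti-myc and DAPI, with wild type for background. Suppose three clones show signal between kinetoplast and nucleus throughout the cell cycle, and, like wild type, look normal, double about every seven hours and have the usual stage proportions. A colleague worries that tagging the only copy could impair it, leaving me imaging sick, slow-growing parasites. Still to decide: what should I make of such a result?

The seven-hour doubling time is the telling detail, since it is normal for cultured bloodstream forms and matches wild type. With the second allele disrupted, there is no untagged protein to cover for a harmful tag, so any resulting sickness should be visible. Even an eight-hour doubling time would leave roughly 2.5-fold fewer cells after three days. These cells also depend on very rapid endocytosis, and a serious defect there would be expected to swell the flagellar pocket, while a division defect would shift the stage proportions.

Three clones with normal growth, shape and stage proportions therefore answer my colleague's worry. I would be imaging healthy parasites, as is plausible with a tag on a disordered terminus.

With PCR confirming both alleles, a band at roughly 94 kDa and a clean wild-type background, I will report that tagged TbAAK1L1 lies between kinetoplast and nucleus throughout the cell cycle, with no detectable growth or morphological defect. That region holds the endosomes, lysosome and Golgi, so the position is consistent with a role in membrane trafficking.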